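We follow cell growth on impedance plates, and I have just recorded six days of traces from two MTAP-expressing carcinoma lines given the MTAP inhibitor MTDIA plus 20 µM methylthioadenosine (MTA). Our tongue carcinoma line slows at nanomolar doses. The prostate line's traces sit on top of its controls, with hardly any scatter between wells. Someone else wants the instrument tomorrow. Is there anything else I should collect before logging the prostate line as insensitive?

Yes, collect at least 12 days of growth. A line that looks unaffected on day 6 can reach a nanomolar IC50 by day 12, possibly because it initially compensates by making more MTAP. Your tongue line only shows that the reagents work. Renew medium, inhibitor and 20 µM MTA every 48 hours, replate every four days, and compare with MTA-only wells, correcting for discarded cells. This timing rests on few lines, so continue if your IC50 is still dropping. Log the line as insensitive only if it never responds.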